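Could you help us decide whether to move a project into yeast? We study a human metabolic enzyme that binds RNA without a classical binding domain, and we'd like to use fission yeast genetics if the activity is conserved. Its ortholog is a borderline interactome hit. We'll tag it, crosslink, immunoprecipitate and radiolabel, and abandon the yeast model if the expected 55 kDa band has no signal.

Don't let that one band decide the project. It may bind RNA yet label inefficiently, and a minor form of the enzyme could carry the visible signal.

Overlay the film with a tag blot of the same membrane. For each tagged species, ask whether label lies on or just above it and vanishes in both untagged and unirradiated controls. If a minor form qualifies, especially a smaller one, check that it is present in cells lysed directly in denaturant and whether it increases as lysate stands. An increase suggests handling damage, but leaves the enzyme a candidate. For label with no tagged counterpart, repeat the purification under denaturing conditions.

Is this certain to reveal conserved binding? No. The precedent for a slower form labeling above a blank main band is just Cyp4, without quantification, and even that band could be an SDS-resistant complex with an RNA-binding partner. A wholly blank lane would leave conservation unresolved.

Continue with yeast if any tagged species labels convincingly, and identify any minor form before building the genetics around it.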